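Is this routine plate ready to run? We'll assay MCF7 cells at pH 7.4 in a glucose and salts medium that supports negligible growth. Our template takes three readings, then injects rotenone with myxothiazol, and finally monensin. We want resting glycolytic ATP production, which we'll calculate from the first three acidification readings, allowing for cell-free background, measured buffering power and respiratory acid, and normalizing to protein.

Whenever everything left in a signal is attributed to one source, I ask what else could be in there, since it will be counted too. With some fluorescent voltage sensors, for instance, light from inside the cell gets mistaken for light from its membrane and biases the voltage.

Your template resembles a case where this matters. After respiratory inhibitors and monensin, sugar-free MCF7 cells show an apparent glycolytic capacity of roughly 15–18% of the glucose value, so maxima may be overstated.

That floor belongs to readings taken after the drugs, however, and your acidification values all come before them. The established extra source at that stage is respiratory CO₂, which you already allow for.

So yes, go ahead. Subtract the blank, divide by buffering power, take off 0.95 times mitochondrial oxygen consumption, convert at one ATP per proton with no further deduction, and add about 0.33 ATP per mitochondrial O₂ consumed for glycolysis whose pyruvate is oxidized.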